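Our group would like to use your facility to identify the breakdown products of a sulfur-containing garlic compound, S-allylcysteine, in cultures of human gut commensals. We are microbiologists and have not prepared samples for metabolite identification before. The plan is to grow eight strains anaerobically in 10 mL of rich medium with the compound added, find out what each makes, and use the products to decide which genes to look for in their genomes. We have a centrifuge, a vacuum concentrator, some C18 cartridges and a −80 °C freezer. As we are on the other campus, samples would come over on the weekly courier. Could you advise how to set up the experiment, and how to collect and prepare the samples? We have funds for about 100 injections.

Please send us frozen culture supernatants, and skip the C18 cartridges and concentrator. S-allylcysteine and many likely products are too polar for C18, and drying loses volatile sulfur compounds.

Start with a pilot of two strains, using about 12 injections, to check detection and timing. Add filter-sterilised S-allylcysteine to 1 mM after autoclaving, and confirm that growth is normal. Use one batch of the leanest medium that supports your strains, with as little cysteine as they tolerate.

For the main experiment, grow three independent cultures of each strain with the compound and three without, giving 48 samples. Incubate sterile medium with and without it in triplicate too, adding six. With the pilot, that leaves about 34 injections for blanks, pooled quality controls, standards and follow-up fragmentation or negative mode runs. Sample at inoculation, late exponential phase and about 48 hours. We would run the final samples in positive mode first, and earlier ones only for active strains.

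At each time, record the optical density, chill 1 mL, and centrifuge at about 13,000 g for five minutes, cold if possible. Pass the supernatant through a 0.2 µm filter and freeze two aliquots in screw-cap tubes at −80 °C. Keep the pellets too. Send one aliquot on enough dry ice to survive a delay, with a sample list, the medium recipe, the strains' biosafety levels and a few milligrams of the compound. Protein precipitation is best done here just before analysis.

A likely route is cleavage to pyruvate, ammonia and allyl mercaptan, which routine LC-MS will miss. Therefore, also freeze 2 mL of each final culture in a sealed headspace vial for possible GC-MS. Substrate loss without a matching product would be the cue to run those.

Cleavage would point you to pyridoxal phosphate-dependent C-S lyases, such as those encoded by metC, malY or patB, and tnaA, while an acetylated product would suggest N-acetyltransferases. Comparing the genomes of active and inactive strains will help narrow the list.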